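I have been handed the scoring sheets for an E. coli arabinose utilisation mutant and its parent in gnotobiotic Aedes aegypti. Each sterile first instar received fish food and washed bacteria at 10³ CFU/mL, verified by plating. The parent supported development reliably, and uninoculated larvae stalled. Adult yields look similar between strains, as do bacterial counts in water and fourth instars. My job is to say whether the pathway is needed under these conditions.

I would distrust this similarity after an inoculum near 10⁸ CFU/mL, since so many broth-grown cells can probably supply nutrients that cover for a missing pathway. These wells started at 10³, however, so the bacteria had to build their biomass from the diet. I can analyse the sheets as they stand. I will fit the usual binomial model, `adult ~ strain + (1 | replicate)`. If the confidence interval excludes a meaningful loss of adults, I will report the pathway as dispensable at this dose on this food.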